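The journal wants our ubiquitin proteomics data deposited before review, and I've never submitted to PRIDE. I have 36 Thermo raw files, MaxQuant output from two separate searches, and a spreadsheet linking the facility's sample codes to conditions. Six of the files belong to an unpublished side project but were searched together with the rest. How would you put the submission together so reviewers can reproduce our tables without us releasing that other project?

I'd rerun both MaxQuant searches with only the 30 files belonging to this paper, regenerate your tables and deposit that version. Deleting six samples from the existing output won't be reproducible, because they can influence protein grouping, FDR, match between runs and LFQ normalisation. It can also leave their identifications behind.

Load each original mqpar.xml into the same MaxQuant version, remove the six files, and search in a clean folder with the same FASTA and settings. Expect small changes in site counts and borderline hits, so check every site you highlight and update the manuscript. If you impute missing values, fix the random seed or save the imputed matrix.

Gather the 30 raw files, the FASTA, and each search's new mqpar.xml and zipped txt folder, including the GlyGly sites, evidence, msms and proteinGroups tables. Keep the raw filenames unchanged. Turn your spreadsheet into a table linking each file to its condition, replicate and search, ideally in SDRF format. Add your scripts or Perseus settings and a README explaining which output and filters produce each manuscript table. Before uploading, search everything for the six excluded sample codes.

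Register with PRIDE and upload both searches as one dataset through its submission tool, labelling the Thermo files RAW and the MaxQuant output SEARCH. Native MaxQuant output normally goes in as a "partial" submission, which most journals accept. A "complete" submission requires mzIdentML or mzTab results, so check the journal's wording. Allow about a working week for the PXD accession, then put it in your data availability statement and send the editor the reviewer access details after testing them. The dataset stays private during review.

If time is tight, ask the editor for an extra week. Uploading the original searches as a stopgap would show reviewers the side project.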